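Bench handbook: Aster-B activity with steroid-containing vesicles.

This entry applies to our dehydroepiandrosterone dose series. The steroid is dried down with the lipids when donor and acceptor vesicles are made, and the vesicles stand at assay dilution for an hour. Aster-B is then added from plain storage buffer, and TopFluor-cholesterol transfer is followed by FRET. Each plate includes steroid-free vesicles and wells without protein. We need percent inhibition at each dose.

Comparing initial slopes is standard, but it exaggerates inhibition when Aster is preloaded with steroid in buffer: transfer stalls, then speeds up, probably as steroid escapes into membranes. Here the steroid starts in the vesicles, so the standard analysis holds.

1. Fit each trace's opening linear segment, since the protein arrives with no steroid to unload.
2. Subtract the matching protein-free slope to obtain v, which removes background change.
3. Report 100 × [1 − v(steroid)/v(steroid-free)], which scales each dose to uninhibited transfer. No rerun is needed.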